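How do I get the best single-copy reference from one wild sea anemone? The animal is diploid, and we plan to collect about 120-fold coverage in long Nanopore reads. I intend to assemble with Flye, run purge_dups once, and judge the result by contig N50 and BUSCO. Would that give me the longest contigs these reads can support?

Best answer: Not necessarily. Purging removes haplotigs, which are spare allelic contigs, without rebuilding what remains. If one pass gives low duplication and adequate contiguity, you're done. If many haplotigs survive, go back to the reads.

Align them uniquely to the entire assembly, haplotigs included, with LAST and last-split. Discard those landing on flagged haplotigs and rerun Flye from scratch. Flag again, reviewing the purge_dups cutoffs as depth drops, and continue until nothing is flagged. Save each assembly, because the best balance of contiguity and few duplicated BUSCOs may come before the end. Exclude any that lose appreciable completeness.

With deeply sequenced tunicate genomes near 60 Mb, haplotigs eventually disappear and contigs typically lengthen over the first rounds. There has been no comparison with purging again and joining contigs, and an anemone might lose real repeats.

So score your favourite against the re-purged, unjoined first draft, and map all your original reads to it. Unspanned joins or new double-depth regions call for restoring reads or taking an earlier round. Adopt it if it scores better and passes; otherwise keep the draft.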